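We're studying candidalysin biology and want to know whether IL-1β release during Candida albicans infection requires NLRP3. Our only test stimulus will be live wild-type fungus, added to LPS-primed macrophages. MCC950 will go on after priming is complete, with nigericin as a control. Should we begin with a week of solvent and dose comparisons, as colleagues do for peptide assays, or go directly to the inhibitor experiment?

Interference with priming is the common concern with inhibitors, but yours goes on afterwards.

Your colleagues are guarding against a hydrophobic powder failing to dissolve, which shrinks the effective dose and introduces solids that cells may sense. Synthetic candidalysin in water can do this, probably creating spurious NLRP3 dependence. Experience varies among labs, so people using it should check for particles, dissolve it in neat DMSO, and test near 1 µM and below.

For that artefact to arise, someone has to reconstitute a powder. Your candidalysin comes from the fungus, and anything the macrophages engulf belongs to the infection you are asking about. Go directly to the experiment. Pretreat for an hour with 2 µM MCC950, confirm that it blocks nigericin, and compare IL-1β with infected vehicle controls.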